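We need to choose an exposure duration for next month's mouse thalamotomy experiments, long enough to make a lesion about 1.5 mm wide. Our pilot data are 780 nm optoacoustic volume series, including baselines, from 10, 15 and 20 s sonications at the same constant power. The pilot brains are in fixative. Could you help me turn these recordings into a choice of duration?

Size the pilot lesions by where heating curves break downward before switch-off. Coagulated cores can gain less signal than their surroundings, so judging by brightness could make you overtreat.

Average relative change in 0.25 mm shells shaped like the focus, and fit A(1 − exp(−t/τ)) during sonication only. Treat a definite but interrupted rise with R² below 0.95 as damage. Pick the shortest duration whose outermost damaged shell reaches a lateral radius near 0.75 mm. Estimates can run small and other groups' findings are inconsistent, so section your pilot brains before committing.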